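A weak signal from a new RNA polymerase seems to mean a poor enzyme. Yet screens often use the mildly alkaline buffer developed for the standard T7 enzyme, and some candidates work best in mild acid. Screening at both acidities can rescue them.

Gait analysts estimate stability from how fast similar strides diverge. The divergence curve levels off early for vertical force and late for forward pressure position, possibly because walkers drift along the treadmill. One fitting window captures different parts of each curve.

In both cases, identical treatment suits the candidates unequally.

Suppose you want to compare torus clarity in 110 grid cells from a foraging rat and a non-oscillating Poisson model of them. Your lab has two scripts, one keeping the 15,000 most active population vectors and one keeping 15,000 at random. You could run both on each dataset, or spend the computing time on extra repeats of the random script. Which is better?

The second option tests unlike sources at just one setting, which underrates whichever lies further from its best conditions.

| Role | Enzymes | Gait | Grid cells |
|---|---|---|---|
| Candidates | Polymerases | Signals | Recording and model |
| Setting | Buffer pH | Fitting window | Time-point selection |

The analogies cannot give the direction, which is a fact about grid cells. Recordings largely lose their torus under random sampling and show it in their most active vectors. Plain Poisson models behave the other way round, probably because their activity peaks are noise rather than shared oscillations. Extra random repeats would only make the model's apparent superiority more precise.

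Choose the first option, since random sampling is no neutral baseline. Whereas a gait window can be tailored to each curve, here you should report both datasets under both rules as the main result. Process all subsets identically, over about 20 simulations and draws. Include a control model with every cell's rate multiplied by one shared rhythm, scaled to average one and matched to the recorded spike spectra. That control should prefer the same rule as the recording.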